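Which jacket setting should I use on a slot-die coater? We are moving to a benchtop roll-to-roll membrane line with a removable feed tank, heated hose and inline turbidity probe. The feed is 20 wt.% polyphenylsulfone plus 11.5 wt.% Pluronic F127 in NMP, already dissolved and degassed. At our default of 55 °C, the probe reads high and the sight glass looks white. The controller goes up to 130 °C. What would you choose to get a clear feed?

Switch the heaters off. Whatever equipment holds it, that formulation is two-phase between 20 °C and NMP's boiling point. Gently remix the feed and put it, sealed, in a freezer at about −16 °C. The required time is uncertain, so try overnight and go longer if needed. Let it drift back to 20–25 °C before opening, check that it is clear and lump-free, and coat promptly with the tank, hose and die at room temperature. Cold mixes it, and sluggish demixing keeps it temporarily castable. Use your probe to spot when that metastable period ends.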